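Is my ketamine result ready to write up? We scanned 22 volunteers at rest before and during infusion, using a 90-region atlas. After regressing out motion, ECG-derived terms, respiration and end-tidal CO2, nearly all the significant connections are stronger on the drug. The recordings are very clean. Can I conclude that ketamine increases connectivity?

Not yet. Drug-related artefacts can survive regression of clean recordings, and removing noise found by spatial independent component analysis (ICA) can turn mostly increases into mostly decreases. Refit with ICA noise time courses added to your model, and compare directions. Then check whether regressor count explains any difference: phase-randomise the ICA and physiological regressors until each has |r| < 0.1 with its original, and add them to a motion-plus-tissue model. If this reproduces the ICA result, suspect nonspecific signal loss. Otherwise favour ICA, but show both pipelines, because ICA can also remove neural signal.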